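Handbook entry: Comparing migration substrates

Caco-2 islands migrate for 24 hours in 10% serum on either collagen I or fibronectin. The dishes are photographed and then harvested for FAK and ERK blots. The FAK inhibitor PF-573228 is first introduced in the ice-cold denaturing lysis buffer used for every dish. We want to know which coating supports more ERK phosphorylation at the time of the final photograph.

1. Confirm when the drug is added. In living Caco-2 cells, it can raise phospho-ERK at one and 24 hours while reducing FAK phosphorylation and migration. Other systems vary, so live treatments need early and late checks. Here it meets only lysed cells, which cannot mount that response.
2. Harvest once, as usual, because the question concerns only the endpoint.
3. Divide phospho-ERK by total ERK to correct for the amount of ERK loaded.
4. Compare coatings across independent cultures and read the result normally, since the inhibitor never influenced their signaling.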